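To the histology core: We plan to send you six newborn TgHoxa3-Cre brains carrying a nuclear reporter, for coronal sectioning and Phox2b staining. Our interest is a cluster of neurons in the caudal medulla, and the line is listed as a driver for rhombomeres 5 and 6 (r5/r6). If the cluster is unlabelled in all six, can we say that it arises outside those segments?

Thank you for the details. Your conclusion would rest on an absence of label, with the label's reach taken from a listing. Whenever a tool skips part of its supposed target, the skipped cells get counted as outsiders. Heart researchers meet this soon after an infarct, when a reporter for fibroblast activation leaves most activated cells dark, probably because it trails the protein that it stands for.

Your dark cells could likewise be true members, so you might reject their real birthplace, and six brains would repeat the error. The gap here is regional: TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6. You could report only "not derived from r5 or rostral r6, with caudal r6 untested".

Please also cross MafB-Cre, which covers all of r6, and Egr2-Cre, which marks r3 and r5, separately to your reporter. Send us matched E11.5 embryos from all three lines, so that we can locate the r5/r6 border and measure each driver's caudal reach. Labelling by MafB-Cre alone would suggest caudal r6, provided that the neurons don't switch on Cre later. A blank with MafB-Cre, once its coverage is verified, would support another origin.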